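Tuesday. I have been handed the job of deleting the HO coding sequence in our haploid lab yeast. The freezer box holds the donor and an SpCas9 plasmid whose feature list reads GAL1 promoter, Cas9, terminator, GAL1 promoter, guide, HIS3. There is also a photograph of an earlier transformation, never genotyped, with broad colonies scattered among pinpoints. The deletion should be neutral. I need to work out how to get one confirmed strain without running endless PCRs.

I should pick the little colonies, because GAL1 appears twice in that feature list. My instinct would be to take the broad ones, on the theory that edited cells stop being cut and pull ahead. But the repeated promoters can recombine, probably leaving a plasmid that still supplies HIS3 and no longer edits. Its owners get an easy start, while the cells I want are busy expressing Cas9 and mending a chromosome. A neutral deletion does not spare them that cost.

First I will check the feature list against the full map. If there turns out to be only one GAL1 promoter, I will drop the size preference, since such plasmids give mixed sizes without any known bearing on editing.

Next I will transform and plate two dilutions on galactose without histidine, so that I have a plate where smallness is not just crowding. I must allow four or five days at 30°C. Broad colonies on my no-donor control will not be enough to condemn the guide, as recombination could explain them too.

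Then I will choose ten small, isolated colonies and log their sizes before restreaking. The rule rests on a handful of related plasmids, and I have no genotypes for this one, so I will also take four broad colonies to compare.

All fourteen get PCR with primers lying outside the homology arms. Being small only makes a clone a better bet. Only clean deletion products go for sequencing.

How many would I need in another round? With p as the edited share of my ten, n = ln(0.05)/ln(1 − p), rounded up, gives me a 95% chance of a hit. Supposing half are edited, that means five.

Finally, I will remove the plasmid and streak the clone next to its parent. It ought to catch up. If it does not, I need to consider a petite or an unexpectedly harmful edit before freezing it.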